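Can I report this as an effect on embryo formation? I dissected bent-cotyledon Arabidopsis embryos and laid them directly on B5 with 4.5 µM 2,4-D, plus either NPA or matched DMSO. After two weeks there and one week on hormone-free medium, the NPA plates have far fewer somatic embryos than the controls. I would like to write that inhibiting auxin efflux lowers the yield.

Your inhibitor is NPA, which these explants tolerate from the moment of dissection. Direct plating is a worry with the biosynthesis inhibitor yucasin, which can kill freshly isolated embryos. That compound calls for one inhibitor-free day first, because an empty plate could otherwise just mean dead tissue. You used no yucasin, so there is no reason to repeat the work with a delayed start. Compare yields across replicate plates as usual, note the condition of the explants, and report that NPA reduced somatic embryo formation.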